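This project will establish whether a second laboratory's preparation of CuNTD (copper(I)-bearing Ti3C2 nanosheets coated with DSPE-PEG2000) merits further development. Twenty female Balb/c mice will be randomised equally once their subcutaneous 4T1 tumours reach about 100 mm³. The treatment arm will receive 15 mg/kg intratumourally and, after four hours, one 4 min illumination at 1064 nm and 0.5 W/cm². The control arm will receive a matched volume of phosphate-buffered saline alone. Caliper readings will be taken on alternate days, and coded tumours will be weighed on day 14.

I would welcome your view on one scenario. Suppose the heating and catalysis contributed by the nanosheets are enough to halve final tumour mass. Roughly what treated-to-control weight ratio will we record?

Let's start with what separates our two arms. One gets nanosheets and light, and the other gets neither, so the ratio we record is roughly the nanosheet effect multiplied by whatever the light does alone. We have been given 0.5 for the first factor. Could the laser slow growth by itself and pull the result lower?

For that, we would need damaging heat. Tissue absorbs fairly weakly at 1064 nm, and scattering spreads the energy through a sizeable volume. Our 0.5 W/cm² is about half the conventional skin exposure limit at this wavelength, and Balb/c mice are albino, so there is no melanin to act as an absorber. As a rough estimate, we would expect a rise of a few degrees, taking a superficial tumour from the low or mid thirties to about 40 °C at most. Meaningful thermal killing needs tens of minutes or more around 43 °C, or a few minutes in the upper forties. We have a single four-minute exposure.

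Now let's size it from the other end. To move our ratio from 0.5 to 0.4, light alone would have to remove a fifth of the final mass of a fast-growing 4T1 tumour, measured two weeks later. Brief, mild warming is very unlikely to do that. The design cannot formally separate out the laser's contribution, but that contribution should be close to nothing. The needle and injected volume are matched by the saline arm, so those cancel.

We should therefore record a treated-to-control weight ratio of about 0.5. With ten mice per arm and ordinary variation in tumour size, something roughly between 0.4 and 0.65 would be unsurprising, and we could reasonably credit that reduction to the illuminated nanosheets.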